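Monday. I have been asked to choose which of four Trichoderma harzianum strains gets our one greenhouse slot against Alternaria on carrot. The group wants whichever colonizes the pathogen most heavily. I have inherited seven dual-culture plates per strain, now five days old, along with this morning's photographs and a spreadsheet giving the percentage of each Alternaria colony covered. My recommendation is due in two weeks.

I could sort the spreadsheet and take the top row, but what would I be ranking? A thin veil and a dense felt cover the same area, and hyphae advancing along the agar beneath the colony never reach the camera. I might discard our heaviest colonizer. I need the total Trichoderma DNA in each Alternaria colony, measured by absolute qPCR, so nobody must throw those plates away.

Today I will note sporulation and section one plate per strain vertically through the contact zone. From the other six, I will take everything within the Alternaria outline, from the overgrowth down to the layer touching the agar, and nothing beyond it. Plugs would be quicker, but uneven invasion would make the answer depend on where I punched. Each harvest gets weighed, frozen and homogenized on its own, and I will extract a weighed portion.

My primers must be specific to Trichoderma, with a target of equal copy number in all four strains, preferably single-copy. Alternaria-only DNA must stay negative, and diluted extracts should give the same corrected count if nothing inhibits the reaction.

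Tenfold dilutions of a known standard will give me Cq = a + b × log10(copies). I want the efficiency, 10^(−1/b) − 1, near 90–110%. Each reaction then holds N = 10^((Cq − a)/b) copies, and each colony holds N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). I will use totals, since a DNA percentage could climb just because Alternaria declined.

I will compare log10 totals with plates as replicates, reading a mean gap d as 10^d-fold. If that ranking disagrees with the photographs, I will check the sections for dense or buried growth, remembering that spores and dead cells also count. My recommendation will concern colonization only. Whether the strain protects carrots is for the greenhouse to show.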